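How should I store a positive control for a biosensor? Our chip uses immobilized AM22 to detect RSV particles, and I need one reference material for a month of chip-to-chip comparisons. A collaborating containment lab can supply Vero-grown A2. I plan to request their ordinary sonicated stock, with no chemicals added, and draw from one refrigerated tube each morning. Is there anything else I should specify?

Ask for a different preparation, or your fading control will look like failing chips. AM22 needs prefusion F, which can be scarce after sonication and virtually disappears from unfixed A2 within three days in a refrigerator.

Request cold scraping without sonication, around 60 hours after infection, at the best ratio of AM22 to motavizumab binding. Have them immediately test formaldehyde concentrations around 0.05% for 12–24 hours at room temperature. Choose the middle of the range preserving both signals, since published limits are thinly supported. They should dialyze into 550 mM sodium chloride, verify inactivation, and freeze single-use aliquots at −80 °C.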